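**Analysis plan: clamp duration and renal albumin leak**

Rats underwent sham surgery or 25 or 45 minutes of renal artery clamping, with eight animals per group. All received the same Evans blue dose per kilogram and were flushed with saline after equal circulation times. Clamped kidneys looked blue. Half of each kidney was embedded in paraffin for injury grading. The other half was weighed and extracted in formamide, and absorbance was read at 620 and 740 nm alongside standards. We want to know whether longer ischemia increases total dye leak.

Most people would start by comparing the amount of dye across groups, and that is the right analysis here. Evans blue misleads when leak is scored by brightfield in thin paraffin sections, where escaped dye can go unseen while blood in vessels stays blue. Mapping leak in that setting takes albumin immunostaining. Our measurement comes from an extract of tissue that was never embedded or sectioned, so we will use the dye values.

1. Subtract the formamide blank from every reading. Use the 740 nm reading to correct the 620 nm reading for background, applying the laboratory's established correction to all samples alike.
2. Fit a straight line to the standards and convert corrected absorbance to concentration. Dilute and reread any extract above the highest standard.
3. Calculate dye content in µg/g as concentration in µg/mL × extract volume in mL × dilution factor / tissue mass in g.
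4. Review the flushing records with group labels hidden. Flag technical failures, because dye remaining in vessels contributes to the extract. Report the analysis with and without those animals.
5. Average replicate wells to give one value per rat, and plot every animal by group.
6. Compare groups by one-way analysis of variance, taking logarithms if the spread grows with the mean. The primary contrast is 45 versus 25 minutes. Comparisons with sham are secondary and will receive a Holm adjustment.
7. Report each difference with its 95% confidence interval. State that values are per gram of wet tissue, since swelling adds mass and can reduce the apparent increase.
8. Grade injury on coded paraffin sections and present it as a separate outcome.

Higher dye content after the longer clamp will support greater overall leak. The conclusion will apply to the sampled tissue as a whole, since an extract pools all its zones.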